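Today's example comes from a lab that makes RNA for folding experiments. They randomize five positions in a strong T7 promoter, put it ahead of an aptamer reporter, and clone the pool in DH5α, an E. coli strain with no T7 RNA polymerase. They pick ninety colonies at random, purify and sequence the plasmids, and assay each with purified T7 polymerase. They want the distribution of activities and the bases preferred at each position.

Can we treat these colonies as a fair sample? Recall when we could not. If a nearly optimal promoter fires inside the cloning host, its carrier may never grow into a colony. Most of a library can disappear that way, and a feeble ribosome binding site need not protect it. What remains has an artificially low top end and may be rich in motifs that curb transcription. You would look for that by comparing colony counts and sequences with those of low-activity and promoterless pools.

Now ask what reads this promoter. The host polymerase does not recognize T7 promoters, and this strain has no T7 enzyme. A variant's strength first comes into play in the assay tube, after the colonies have been picked. So we proceed with the ordinary analysis.

First, linearize the plasmids at the same site and bring them to equal concentration. Run replicate reactions, with the standard T7 promoter and a blank on every plate.

Second, subtract the blank, fit the early linear rise in signal, and divide each slope by the standard's slope.

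Third, plot the clone averages and report their median and quantiles. Resample the clones to obtain confidence intervals.

Fourth, tabulate the bases at each randomized position, since synthesis is seldom perfectly even. Regress activity on base identity, and check the predictions on sequences withheld from the fit. Ninety clones can support a simple additive model, but few interactions.

Finally, retest the leaders and say how deeply you sampled. The chance that n random picks include at least one from the top fraction p is 1 − (1 − p)^n. With ninety picks, that is about 99 percent for the top twentieth and about 60 percent for the top hundredth. There are 1,024 possible variants, so you have probably missed the very best. If you want it, pick more colonies.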